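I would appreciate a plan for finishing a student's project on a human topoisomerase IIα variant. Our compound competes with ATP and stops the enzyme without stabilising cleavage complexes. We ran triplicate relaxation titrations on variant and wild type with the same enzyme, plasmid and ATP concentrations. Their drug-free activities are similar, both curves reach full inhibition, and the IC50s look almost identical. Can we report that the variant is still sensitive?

Yes, provided the replicate fits bear out that similarity. Half-maximal concentrations can mislead when a drug is a poison, because its effect depends on how much broken DNA it traps, and that amount can collapse while the IC50 stays put. Your compound inhibits without stabilising cleavage complexes. Loss of catalysis is therefore the relevant effect, and you have measured it directly. You do not need a cleavage plateau comparison.

1. Express relaxation at each concentration as a percentage of the same enzyme's drug-free activity.
2. Fit activity = 100/[1 + (c/IC50)^h] to each replicate, where c is compound concentration and h is the Hill slope.
3. Calculate IC50(variant)/IC50(wild type), with a confidence interval from the log-transformed replicate values.
4. State the ATP concentration beside the result, since the IC50 of a competitive inhibitor depends on it.

If the ratio is close to one and the interval is reasonably narrow, write that the purified variant remains sensitive to the compound under these assay conditions. The titrations you already have are the right evidence for that statement.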